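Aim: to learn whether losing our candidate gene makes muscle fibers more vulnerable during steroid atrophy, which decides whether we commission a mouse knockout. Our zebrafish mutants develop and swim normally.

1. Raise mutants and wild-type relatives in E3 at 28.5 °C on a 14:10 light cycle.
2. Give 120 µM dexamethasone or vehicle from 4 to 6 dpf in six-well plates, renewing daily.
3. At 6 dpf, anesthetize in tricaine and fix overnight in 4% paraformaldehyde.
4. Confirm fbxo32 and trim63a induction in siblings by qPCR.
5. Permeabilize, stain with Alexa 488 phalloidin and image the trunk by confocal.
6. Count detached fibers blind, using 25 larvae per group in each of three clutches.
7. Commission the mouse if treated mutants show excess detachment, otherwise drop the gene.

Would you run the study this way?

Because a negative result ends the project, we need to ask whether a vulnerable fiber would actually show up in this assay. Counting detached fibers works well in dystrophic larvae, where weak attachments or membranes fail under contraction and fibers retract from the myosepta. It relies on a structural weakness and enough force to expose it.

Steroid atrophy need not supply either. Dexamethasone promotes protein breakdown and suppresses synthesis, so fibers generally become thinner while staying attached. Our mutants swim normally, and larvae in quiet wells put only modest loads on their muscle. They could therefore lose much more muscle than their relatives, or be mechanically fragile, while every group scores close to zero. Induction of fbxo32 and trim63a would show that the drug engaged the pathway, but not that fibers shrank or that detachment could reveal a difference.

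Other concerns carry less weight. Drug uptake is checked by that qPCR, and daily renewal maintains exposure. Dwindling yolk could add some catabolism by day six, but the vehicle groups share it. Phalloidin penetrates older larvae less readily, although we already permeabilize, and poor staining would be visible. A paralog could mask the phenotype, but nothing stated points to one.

How, then, do we make a weak fiber show itself? Measuring size would reveal wasting, but vulnerability is our question, and that needs load before the tricaine. Otherwise we risk dropping the gene on uniformly low scores.

I would add one step, a swimming challenge. Warmth stimulates swimming, and a practical starting point is 39 °C for one hour. At 6 dpf, split each genotype and treatment into heated and 28.5 °C groups, keeping 25 larvae each. Heat them awake, checking that both genotypes swim comparably, then anesthetize, fix promptly and count blind. Set the duration on a first clutch so that treated wild types show mild damage while vehicle controls stay nearly intact. Commission the mouse if dexamethasone increases detachment more in challenged mutants than in challenged wild types.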